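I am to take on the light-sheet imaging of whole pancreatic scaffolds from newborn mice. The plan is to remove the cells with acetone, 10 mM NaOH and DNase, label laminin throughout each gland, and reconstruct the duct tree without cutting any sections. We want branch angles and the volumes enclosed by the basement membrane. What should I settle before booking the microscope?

The main thing is whether the gland will still have its shape when it reaches the chamber. Newborn mouse pancreas slumps during this extraction, despite the dilute alkali, and its basement membranes lose continuity. Imaging it whole spares me knife damage but cannot undo that. Laminin would still label, so I could get a convincing reconstruction with distorted angles and surfaces too broken to enclose a volume.

Crosslinking with EDC first preserves the architecture, and the cells can still be cleared away. Each fresh gland therefore gets 5 minutes of agitation in 5 mM EDC in 0.1 M MES, pH 4.7, at room temperature. Then come 2 hours of acetone with a change midway, NaOH for roughly 20 minutes until the gland is transparent, and 2 hours with 500 U of DNase I at 37°C. Water rinses separate all the steps.

I won't extend the EDC soak for extra safety, as that could trap cell-surface proteins. I'll order EDC and MES now and book the microscope for the crosslinked glands.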